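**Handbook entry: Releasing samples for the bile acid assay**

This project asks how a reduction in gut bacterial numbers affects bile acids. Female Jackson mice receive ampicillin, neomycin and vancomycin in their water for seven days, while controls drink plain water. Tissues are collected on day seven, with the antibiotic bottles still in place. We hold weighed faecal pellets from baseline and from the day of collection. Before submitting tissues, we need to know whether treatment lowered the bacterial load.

Most people would first run total 16S qPCR, and here that is the right choice.

1. Confirm the collection time in the cage records. Totals mislead when used to judge a microbiota transfer after antibiotics stop, because native bacteria can restore the load within days. That question needs donor and native markers. Our mice were still on treatment and received no transfer, so quantity is all we need.
2. Extract baseline, final and control pellets together with a blank. Shared handling limits batch effects, and the blank reveals reagent DNA.
3. Run qPCR with a standard curve and a dilution check, since faecal inhibitors can imitate depletion.
4. Express results as copies per gram, then divide each mouse's baseline value by its final value. This gives a fold reduction that allows for pellet size and starting load.
5. Release the tissues if treated mice meet the project's depletion threshold and controls remain broadly steady. Marker sequencing is unnecessary because we make no claim about whose bacteria are present.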